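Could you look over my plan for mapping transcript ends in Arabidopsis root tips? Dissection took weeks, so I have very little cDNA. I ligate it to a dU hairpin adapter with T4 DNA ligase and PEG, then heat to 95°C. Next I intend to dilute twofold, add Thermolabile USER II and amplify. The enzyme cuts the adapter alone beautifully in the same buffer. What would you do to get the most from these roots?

Put a silica column between the heating and the digest. Your adapter test is misleading, because in a finished, heated ligation USER II opens only around one ligated molecule in ten. After cleanup it opens most of them, while the column takes roughly a tenth.

Use a column that retains short single strands and elute in 16 µL water. Add 2 µL each of 10× CutSmart and USER II (1 U/µL), incubate for 15 minutes at 37°C, and repurify before PCR. Keep the dU in the stem. Trace amounts may recover less well, so check with a product-sized oligonucleotide first.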